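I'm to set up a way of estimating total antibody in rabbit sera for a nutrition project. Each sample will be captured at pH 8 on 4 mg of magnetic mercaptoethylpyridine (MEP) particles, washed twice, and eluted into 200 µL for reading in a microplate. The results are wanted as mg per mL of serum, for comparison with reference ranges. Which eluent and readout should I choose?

This measurement treats what leaves a concentrated adsorbent as though it were everything captured. But a single extraction only reaches a balance between bound and free. With abundant surface and a feeble extractant, the bound side can dominate, and the shortfall gets reported as a property of the sample.

My tubes will contain 20 mg/mL of particles. The familiar 50 mM acetate, pH 4, may release less than a fifth there, so normal rabbits would look severely short of antibody.

Making that buffer more acidic is unlikely to rescue it. In this format, release can depend more on how strong the acetate is and how crowded the particles are. At the same pH, 0.5 M can give about 75%, and two rounds about 90%, probably because it buffers better or its salt loosens binding. It also brings off more of the other serum proteins, so total protein would be a misleading readout.

I'll start with two ten-minute elutions in 200 µL of 0.5 M acetate, pH 4, pool and neutralise them, and use a rabbit IgG immunoassay. The effect isn't consistent across labs, so beforehand I'll compare 0.05 to 1 M at both low and high serum loads. For each I'll divide eluted IgG by the IgG in the feed, so that capture and wash losses count too, and report serum concentrations only once recovery is steady enough to correct for.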